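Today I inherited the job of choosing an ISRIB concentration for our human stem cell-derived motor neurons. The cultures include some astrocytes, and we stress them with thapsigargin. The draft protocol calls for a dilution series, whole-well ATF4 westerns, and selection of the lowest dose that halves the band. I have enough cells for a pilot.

That rule might reject every dose, including useful ones. Rat cortical neurons given 100 nM thapsigargin can keep nearly all their ATF4 under 500 nM ISRIB and still regain some protein synthesis. Their non-neuronal neighbors do lose ATF4, so any decline on my blot could belong to astrocytes. Not every lab sees this split, and I must find out whether human motor neurons show it.

I will therefore choose the dose by neuronal translation. The pilot will titrate thapsigargin as well as ISRIB. At five hours I will switch to methionine-free medium containing 50 µM homopropargylglycine for 30 minutes, then click-label and image MAP2-positive cells, with cycloheximide wells setting the floor. Matching wells will give nuclear ATF4 by cell type.

My score for each output is (stressed − drug-treated stressed)/(stressed − vehicle). I also want HEK293 wells, where good ISRIB should block ATF4, and neurons given 2 µM GSK2606414. That PERK inhibitor tells me whether their ATF4 can fall, but I cannot expect ISRIB to match it.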